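A reporter assay is meant to show how often a prime editor writes a stop codon, using lost protein as the measure. But bringing the editor's DNA-nicking enzyme to the gene can lower protein without any edit, for unknown reasons. A non-targeting control misses this, so editing looks better than it is.

My other reading was on vaccines. T-cell receptor diversity falls after immunization with a viral vector, and the encoded antigen gets the credit. Yet empty vector can lower it as much, possibly through responses to particle proteins. Both comparisons remove the delivery along with the thing delivered.

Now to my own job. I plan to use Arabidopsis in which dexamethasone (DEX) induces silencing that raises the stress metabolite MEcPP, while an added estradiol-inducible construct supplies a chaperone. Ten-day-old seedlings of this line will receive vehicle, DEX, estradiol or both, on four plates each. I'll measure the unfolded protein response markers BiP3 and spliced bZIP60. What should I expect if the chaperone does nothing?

My comparison also removes two things at once, and whatever the means of delivery does will be credited to the cargo. Estradiol corresponds to the nickase or the vector, and the chaperone to the edit or the antigen.

The analogy can't give me a direction, but that is known for this system. Estradiol can dampen both markers in plants with no estradiol-inducible construct, while silencing and MEcPP stay unchanged. So I should expect lower markers with both inducers than with DEX alone, even from a useless chaperone.

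The parental silencing line therefore goes into the first experiment, in place of my unstressed groups, since DEX induction is already established. Both lines get DEX, with estradiol or its vehicle, side by side. I'll subtract the parent's log2 response to estradiol from the chaperone line's, and test the genotype × estradiol interaction. Only an extra drop counts for the chaperone.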